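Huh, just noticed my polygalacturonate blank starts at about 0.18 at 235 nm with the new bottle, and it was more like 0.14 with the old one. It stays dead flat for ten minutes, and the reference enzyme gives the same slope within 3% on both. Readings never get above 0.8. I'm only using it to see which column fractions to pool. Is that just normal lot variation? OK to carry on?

Yes, that's normal lot variation, and you're fine to carry on. Polygalacturonate lots differ a little in their background absorbance at 235 nm, and a constant offset of 0.04 has no effect on a slope. The flat blank shows that the substrate is stable, the reference enzyme shows that it performs the same, and readings below 0.8 are comfortably in range.

Just blank against the new substrate, note the lot change in your notebook, and pool your fractions as usual.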